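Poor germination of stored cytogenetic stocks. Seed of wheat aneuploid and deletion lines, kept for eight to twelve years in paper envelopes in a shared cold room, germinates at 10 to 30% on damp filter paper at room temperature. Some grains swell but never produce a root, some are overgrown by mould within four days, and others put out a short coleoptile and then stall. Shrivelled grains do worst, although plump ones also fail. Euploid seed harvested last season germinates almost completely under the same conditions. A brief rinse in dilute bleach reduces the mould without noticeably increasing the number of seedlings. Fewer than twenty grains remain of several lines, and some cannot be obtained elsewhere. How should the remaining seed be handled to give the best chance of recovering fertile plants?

The seed has probably aged, so sterile culture with embryo rescue offers the best chance. Keep the remainder cold, sealed over silica gel, and practise on replaceable old lines.

1. Humidify a few grains above water for 24 hours to limit imbibition injury.
2. Sterilize in 1% sodium hypochlorite for ten minutes, then rinse thoroughly in sterile water.
3. Hold individually on sterile damp paper at 4°C for three days, then at 20°C.
4. Excise embryos from grains that stall or remain rootless after three warm days. Culture on half-strength MS agar with 2% sucrose, trying 0.5 mg/L gibberellic acid on some. For shrivelled grains, excise after overnight imbibition.
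5. Harden rooted plantlets gradually, verify their chromosomes, since many aneuploids segregate, and bag the spikes. Pollinate male-sterile survivors with the euploid parent and reselect.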